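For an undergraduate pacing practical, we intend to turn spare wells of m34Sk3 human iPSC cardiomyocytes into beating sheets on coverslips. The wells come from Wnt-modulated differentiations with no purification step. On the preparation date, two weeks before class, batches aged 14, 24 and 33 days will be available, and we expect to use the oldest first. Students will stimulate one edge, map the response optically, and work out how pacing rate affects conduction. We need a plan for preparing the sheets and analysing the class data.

**Eligible cultures.** Only the day 14 batch will be replated, once coordinated beating is confirmed. Unpurified m34Sk3 cultures dissociated on day 21 or later form mostly separate clusters, with slow conduction and disordered waves or missed beats. A fortnight of recovery will not remove these defects. Students given the older batches could therefore attribute a dropped beat to pacing rate when it came from the preparation. Cultures replated by day 18 conduct uniformly.

**Preparation.**

1. We will dissociate all the chosen wells on the same day, using TrypLE for 5 minutes at 37°C.
2. We will seed Matrigel-coated coverslips at one viable density, sufficient for a monolayer, in RPMI/B27 with 10 µM Y-27632.
3. We will return to routine feeding and leave the sheets in place until the class on day 28, which allows more than the required 10 days of recovery.
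4. We will retain undissociated wells from that batch as controls of the same age.

**Acceptance.** On day 26 or 27, staff will map spare coverslips and a control well at 60 and 100 beats per minute. The batch passes if wavefronts are unbroken and each stimulus gives one response.

**Class analysis.** At each rate, students will calculate capture as responses divided by stimuli. Where capture is complete, they will calculate velocity as distance along the direction of travel divided by the difference in activation time. They will compare rates within each coverslip, then pool those differences, counting each coverslip once.

**Supply.** The older batches can serve as demonstrations in their original wells, where they continue to conduct uniformly. If coverslips are scarce, students will share them, and if the class is postponed, the sheets will stay on their glass. We will reserve the day 14 wells for the coverslips and leave the other two batches intact.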